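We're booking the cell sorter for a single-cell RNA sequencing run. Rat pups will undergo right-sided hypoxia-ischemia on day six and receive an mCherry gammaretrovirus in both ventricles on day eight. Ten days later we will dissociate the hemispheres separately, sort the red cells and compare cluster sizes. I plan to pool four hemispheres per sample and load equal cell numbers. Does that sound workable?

Your right-side pools will probably run short, because the injury depletes the dividing progenitors this vector needs, despite stem cell expansion. The size of that gap is poorly established, so do a trial sort with counting beads, checking recovery against sections. Calculate R as red cells per right hemisphere divided by red cells per left hemisphere, and pool about 4/R right hemispheres.

Equal loading hides the smaller total. Multiply each cluster's right-to-left ratio of proportions by R, and call it more numerous only if the product exceeds one.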